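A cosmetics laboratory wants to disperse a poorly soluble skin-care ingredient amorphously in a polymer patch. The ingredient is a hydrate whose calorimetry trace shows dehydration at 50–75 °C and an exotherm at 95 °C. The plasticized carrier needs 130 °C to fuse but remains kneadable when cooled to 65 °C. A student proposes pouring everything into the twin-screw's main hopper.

1. Why might this leave crystals?

The exotherm suggests that water loss creates fleeting disorder. The ingredient can recrystallize around 95 °C, before the carrier has fused enough to dissolve it.

2. How should the run be arranged?

Fuse polymer and plasticizer first at 130 °C, cool them to 65 °C, and add the hydrate through its own downstream feeder.

3. What must directly follow that inlet?

An intensive kneading block must disperse the ingredient while it is still disordered. Since success with new materials is uncertain, compare against identically processed anhydrous ingredient under polarized light.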